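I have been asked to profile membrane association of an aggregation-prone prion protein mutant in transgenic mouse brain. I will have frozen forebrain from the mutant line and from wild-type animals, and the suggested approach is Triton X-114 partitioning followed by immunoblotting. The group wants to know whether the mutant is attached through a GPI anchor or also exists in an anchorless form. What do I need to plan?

A protein can carry a GPI anchor and still turn up partly in the aqueous phase. Some aggregation-prone prion mutants do this in N2a cells, where a substantial minority stays aqueous while wild type goes overwhelmingly into detergent. I don't know whether brain behaves that way, so I must check before calling anything anchorless.

I will first extract cold in 2% Triton X-114, separate at 37°C and save both phases. I will incubate the rediluted detergent phase with and without the phospholipase PIPLC and separate again, using endogenous Thy-1 as my anchored control. If the mutant shifts, it has an anchor. Since the group also cares about an anchorless form, any large aqueous pool needs further work, as would a detergent pool that resists while Thy-1 shifts.

I will bring the unresolved material to 2% with fresh Triton X-114 and mix 120 µL with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Entry into detergent afterwards won't settle anything, since unfolding could expose hydrophobic stretches.

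Next I add 150 µL of 2% and 1,000 µL of 0.1% detergent buffer. It is tempting to digest here, but PIPLC has no visible effect at this roughly 0.5 M guanidine. I must separate at 37°C and discard the aqueous layer, losing whatever remains in it. The detergent layer, about 50 µL, gets 550 µL of 0.1% buffer and clears on ice. Matched samples then spend 2.5 hours at room temperature with or without 8 U PIPLC before a final separation.

I am looking for enzyme-dependent loss from detergent, backed by a slightly slower aqueous band. Recovery is too incomplete to give an anchored percentage. If neither the mutant nor a control carried through these steps moves, I will wash again or replace the enzyme. I will report released pools as anchored and all others as unresolved.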